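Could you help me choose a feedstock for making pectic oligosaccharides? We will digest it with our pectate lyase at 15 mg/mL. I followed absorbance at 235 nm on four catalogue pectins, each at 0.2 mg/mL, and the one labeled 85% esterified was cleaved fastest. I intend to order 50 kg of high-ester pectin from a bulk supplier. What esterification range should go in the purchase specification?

Hold the order, because your winner may simply have shorter chains, which can predict lyase activity better than methylation does. Measure each pectin's methylation and, by size-exclusion chromatography, its number-average molecular weight. Compare size-matched products, or regress rate on methylation, its square and size across about fifteen pectins.

Then measure saturation curves on size-matched substrates. Methylation often shifts Km far more than Vmax, so an advantage at 0.2 mg/mL can vanish or reverse at 15 mg/mL. Confirm the ranking at that loading with samples of the bulk lots before writing the specification.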